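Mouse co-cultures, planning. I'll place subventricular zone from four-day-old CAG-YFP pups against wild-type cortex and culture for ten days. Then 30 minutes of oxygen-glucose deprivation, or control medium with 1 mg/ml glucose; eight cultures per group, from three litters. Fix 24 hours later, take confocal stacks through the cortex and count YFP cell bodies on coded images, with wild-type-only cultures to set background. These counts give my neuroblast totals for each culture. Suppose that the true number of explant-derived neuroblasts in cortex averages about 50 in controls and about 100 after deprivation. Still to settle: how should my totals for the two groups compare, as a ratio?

CAG drives YFP broadly, so fluorescence tells me that a cell came from the explant without telling me its type. Would enough other cells enter the cortex to matter? Very probably. At four days old, the subventricular zone is producing many astrocyte and oligodendrocyte precursors, which normally migrate into cortex, and it also contains microglia. Ten days gives them ample time to move and divide. Wild-type-only cultures correct for autofluorescence, and coding prevents observer bias, but neither removes these truly YFP-positive cells.

My measured ratio will therefore be (100 + other YFP cells after deprivation) divided by (50 + other YFP cells in controls). As an illustration, 100 other cells in each group would give 200/150, or about 1.3. Sharing the extra cells between groups thus shrinks the ratio. Deprivation could also recruit microglia or kill oligodendrocyte precursors, shifting it either way. I would get 2 only if the other cells were scarce or happened to double too.

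I need to stain for doublecortin and count YFP/doublecortin double-positive cell bodies, using Olig2, GFAP and Iba1 to identify the remainder. That count should give about 2:1. As planned, my totals will overstate neuroblasts in both groups, and their ratio will most likely fall below 2:1, by an amount that YFP alone cannot reveal.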